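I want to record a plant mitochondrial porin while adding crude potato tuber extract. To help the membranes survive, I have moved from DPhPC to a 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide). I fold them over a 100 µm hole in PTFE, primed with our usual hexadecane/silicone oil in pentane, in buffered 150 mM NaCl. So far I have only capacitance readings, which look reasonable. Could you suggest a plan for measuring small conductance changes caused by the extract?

Change the priming oil before you use any protein. Pure DPhPC seals with or without silicone oil, but this blend is reported to leak when it is present and to seal with hexadecane alone. A membrane can have a reasonable capacitance and still leak, and you could mistake a wandering leak for an effect of the extract.

1. Fit a new PTFE film in a chamber free of silicone residue. Folding another membrane on the old film will not remove the oil, which stays behind as the supporting rim.
2. Put a drop of 4% v/v hexadecane in pentane on the hole and wait about two minutes. Prime your DPhPC controls this way too.
3. Add buffer, then spread the blend at 5 mg/mL in pentane. Lower and raise the buffer past the hole, and leave the membrane for five to ten minutes.
4. Read the steady current at zero and at 100 mV, and calculate G = [I(V) − I(0)]/V. Aim below roughly 0.1 nS, a difference of 10 pA. Keep checking capacitance, since an oil plug also insulates well.
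5. If the blend leaks, test blend and pure lipid with each oil, making several independent membranes per combination. Excess conductance only in the blend with silicone oil indicates incompatibility. If everything leaks, inspect the film and its mounting.
6. Add extract to sealed, protein-free membranes to see what it does alone.
7. On fresh membranes, insert the porin and measure its conductance before and after adding extract. Do not borrow the starting value from DPhPC, because hybrids can favor a different form of some pores.

The evidence about the oil is qualitative and covers one short copolymer, with blocks of about 650 and 350 g/mol, under conditions like yours. The leak's size and cause are unknown. If your polymer differs, run step 5 regardless.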